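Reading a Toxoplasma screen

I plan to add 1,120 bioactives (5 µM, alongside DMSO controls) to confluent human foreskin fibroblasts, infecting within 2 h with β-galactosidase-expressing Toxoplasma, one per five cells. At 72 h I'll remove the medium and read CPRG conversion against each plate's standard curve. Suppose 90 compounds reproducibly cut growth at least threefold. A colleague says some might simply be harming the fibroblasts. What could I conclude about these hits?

Consider what the fibroblast experiences. It meets the compound around the time of invasion and sits in it for three days. Being confluent and quiescent, it tolerates many antiproliferative drugs, but it still needs translation, mitochondria and intact membranes. If it fails on day one, its parasites lose several rounds of division, and if it detaches later, they leave with the medium. Either can produce a threefold drop, reproducibly, and the standard curve won't reveal why. Mild stress is unlikely to be enough, but a bioactive library at 5 µM could plausibly contain a few percent of seriously toxic compounds. At a rough 2 to 3%, that would be 20 to 35 of your hits.

Meanwhile, a fast-growing parasite in DMSO exits at around 48 hours and reinvades. Any that are free at 72 hours may be aspirated, but that lowers the control signal and tends to hide inhibitors, so it wouldn't explain your hits.

You can conclude that 90 compounds reduce parasite reporter yield, probably through a mixture of selective inhibition and host damage. To separate them, run parasite dose responses alongside 72-hour viability tests on uninfected, equally confluent fibroblasts, and inspect the monolayers. Prioritise compounds with roughly tenfold selectivity, remembering that even these may act through a host pathway.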